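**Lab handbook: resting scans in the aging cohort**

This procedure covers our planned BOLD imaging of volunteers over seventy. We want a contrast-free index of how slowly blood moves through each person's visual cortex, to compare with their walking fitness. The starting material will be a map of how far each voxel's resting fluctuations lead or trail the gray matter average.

Most people would call late voxels slowly supplied. However, in young adults' visual cortex, vascular response timing can produce much of the resting pattern. In older volunteers, assume it could contribute by an unknown amount.

1. Run wide-field checkerboard blocks in everyone, because results vary between labs and simultaneous stimulation exposes response timing.
2. Center task and resting lag maps within activated cortex, because their references differ.
3. Compare pattern and size, because correlation ignores magnitude.
4. Exclude matching regions from the transit index, because response timing plausibly explains their delays.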